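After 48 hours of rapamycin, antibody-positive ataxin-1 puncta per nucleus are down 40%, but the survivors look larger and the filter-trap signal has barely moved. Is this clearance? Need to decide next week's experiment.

Not on this evidence. Fewer, larger puncta with an unchanged filter trap fit best with the same material coalescing into fewer bodies. Rapamycin could also be reducing synthesis or removing small, soluble puncta while sparing insoluble ones. Autophagy has limited access to nuclear aggregates.

First, reanalyse your images for total punctate and diffuse intensity per nucleus. Conserved punctate signal favours coalescence, although antibodies can underreport dense inclusions. Check cell counts too, since losing heavily loaded cells would lower the average.

Next week, I'd run a chase with vehicle and rapamycin at 0, 24 and 48 hours:

- Follow existing protein by switching off inducible expression or pulse-labelling a HaloTag fusion. Avoid 48 hours of cycloheximide, which is toxic.
- Blot soluble and insoluble fractions, and run the filter trap as a dilution series, because saturation could hide a real fall. Allow for cell division, which dilutes aggregates.
- Confirm drug action with phospho-S6, and autophagic flux with LC3-II, with and without 100 nM bafilomycin for the last four hours.

If you can't chase, do the fractionation anyway and image fluorescently tagged ataxin-1 live to see whether puncta fuse or fade.

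I'd call it clearance if pre-existing insoluble protein disappears faster with rapamycin, then use ATG7 knockdown to test whether autophagy is responsible.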